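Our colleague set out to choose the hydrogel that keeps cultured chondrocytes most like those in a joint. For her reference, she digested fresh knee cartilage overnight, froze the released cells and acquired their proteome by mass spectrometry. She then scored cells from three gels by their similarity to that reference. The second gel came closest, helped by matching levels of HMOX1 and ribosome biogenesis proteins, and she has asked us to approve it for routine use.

The choice should wait for a new reference. Her reference cells were alive throughout digestion, when HMOX1 can rise on the order of a hundredfold and ribosome biogenesis proteins also increase. The winning gel may simply mimic isolation. Repeating the work faster with a translation inhibitor would leave cells free to signal and to degrade proteins they could no longer replace.

The essential correction is to immerse about 1.5 g of newly cut cartilage in 0.1% paraformaldehyde for 2 hours at 4°C before digesting it. She should not borrow the 4% histology solution, whose heavier crosslinking may reduce recovery.

After a PBS wash, she should incubate the pieces at 37°C in 0.1% pronase for 1 hour, then agitate them overnight at 37°C in 0.1% type I collagenase. Both enzymes go in high-glucose DMEM with 10% fetal bovine serum, 200 U/mL penicillin-streptomycin and 40 U/mL nystatin. The freed cells are filtered at 100 µm, spun at about 300 × g for 5 minutes, rinsed thoroughly in PBS and snap-frozen for storage at −80°C.

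Lysis takes 5% SDS and 50 mM triethylammonium bicarbonate, plus nuclease and protease inhibitors. She should reduce, alkylate and acidify the lysate, then digest it on S-Traps with 1:10 trypsin by weight at 47°C for 2 hours. Despite fixation, data-independent acquisition can reach about 7,000 proteins.

To verify the preparation, she should divide several donors' cartilage, fixing half first and half after digestion. She should test paired log2 intensities, with cutoffs of 1.5-fold and Benjamini-Hochberg adjusted P below 0.05. Halves fixed first should keep BNIP3 and CDKN1C and carry far less HMOX1, NOS2 and MMP3. Otherwise, she should suspect delay or poor penetration and mince more finely.

She can then rescore the gels, remembering that the reference is still an approximation and may lack cleaved surface proteins. Applying the same fixation to the gels would need its own pilot.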